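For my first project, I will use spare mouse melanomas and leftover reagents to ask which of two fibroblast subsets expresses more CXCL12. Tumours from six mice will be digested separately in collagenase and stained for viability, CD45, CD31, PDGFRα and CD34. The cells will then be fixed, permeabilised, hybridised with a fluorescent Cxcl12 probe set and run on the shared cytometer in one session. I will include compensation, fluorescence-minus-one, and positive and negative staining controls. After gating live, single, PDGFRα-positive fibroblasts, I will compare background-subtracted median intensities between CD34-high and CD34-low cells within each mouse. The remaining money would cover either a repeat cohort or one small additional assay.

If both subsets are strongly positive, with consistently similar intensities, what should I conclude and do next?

A consistent tie would be informative with this design. Comparing subsets within each mouse in one session removes most staining and instrument variation, while your controls make spillover or autofluorescence an unlikely explanation for two strong signals. Excluding CD31-positive cells also deals with endothelium, the obvious contaminant carrying both CD34 and Cxcl12.

A false tie is possible if digestion strips CD34 and blurs the subsets, although clearly resolved high and low populations would argue against that. Detector saturation would be visible as events piling up at the top of the scale. Transcripts may also shift during warm collagenase treatment, which limits how confidently you can extrapolate to the intact tumour, but another cohort prepared identically would share that limitation.

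The main risk lies in what the probe measures. Hybridisation detects Cxcl12 messenger RNA, even though the readout looks like an antibody stain. Cells with equal transcript levels can differ in translation, processing and secretion, and CXCL12 acts after it leaves the cell. I cannot predict whether these subsets differ in that way, but six more mice would only sharpen the RNA estimate and leave the question open.

Conclude that the two subsets, as isolated, contain similar amounts of Cxcl12 RNA per cell, and report the paired ratio with its confidence interval. Then spend the money on a small CXCL12 ELISA. Since the fixed cells cannot secrete, sort live CD34-high and CD34-low fibroblasts from the next few spare tumours, culture equal numbers overnight in small volumes, and compare supernatant CXCL12 per viable cell within each mouse. A difference would point to regulation beyond transcript abundance, while another tie, comfortably above the detection limit, would support both subsets being comparable sources.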